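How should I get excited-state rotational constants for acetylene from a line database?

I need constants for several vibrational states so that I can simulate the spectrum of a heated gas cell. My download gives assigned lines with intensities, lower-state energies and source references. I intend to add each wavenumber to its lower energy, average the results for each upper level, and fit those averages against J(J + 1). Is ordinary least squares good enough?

Best answer: Verify upper J before choosing a fit. It comes from the P/Q/R letter, which can be wrong on many lines whose numbers are intact. Your averages would then mix levels about 2BJ apart, with B the rotational constant, and spoil the simulation.

Match your lines to the cited parent list using only lower-state assignment, wavenumber and intensity. Compare upper labels, settle conflicts by testing E″ + ν against trusted levels, and repair branch and parity before averaging. The evidence comes from another molecule, so if your mismatch rate is negligible, carry on.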